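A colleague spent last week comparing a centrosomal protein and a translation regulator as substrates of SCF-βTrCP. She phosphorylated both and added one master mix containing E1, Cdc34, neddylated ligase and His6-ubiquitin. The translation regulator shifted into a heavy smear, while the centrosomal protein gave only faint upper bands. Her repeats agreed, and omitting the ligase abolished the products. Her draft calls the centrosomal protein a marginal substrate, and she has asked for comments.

The work is careful, but the word "marginal" has to wait for a reaction with untagged ubiquitin. A His6 tag on ubiquitin can severely hinder modification of one protein while the same ligase handles another normally. Sharing a master mix therefore does not ensure fairness. Repeats would reproduce the bias, the dropout would still be blank, and the translation regulator can vouch only for itself.

I would ask her to do the following.

1. Run both proteins with His6-ubiquitin and with untagged ubiquitin, side by side at 75 µM. A Flag-ubiquitin arm would help separate a His6 effect from intolerance of tags generally.
2. Hold everything else constant. Suitable conditions are 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C, with matching ligase dropouts.
3. Quench samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes, then probe with antibodies to the substrates.
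4. Quantify the unmodified band, U, below saturation and plot 1 − U(t)/U(0). Compare initial ligase-dependent rates, since smears detected by different antibodies have no common scale.

If only the centrosomal protein speeds up without the tag, her comparison was biased and the ranking must be redone with untagged ubiquitin. If both gain about equally, she should suspect a general fault in the tag or that stock. If neither gains, she should try UbcH5b separately and check folding, ligase binding and the completeness of phosphorylation.

The evidence for selective tag interference is narrow and qualitative, so I cannot predict whether it applies here or how large it would be. Her paired reactions will answer that. Meanwhile, she can report that the centrosomal protein is modified in vitro, because its faint bands depend on the ligase. Any claim about regulation in cells needs separate experiments.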